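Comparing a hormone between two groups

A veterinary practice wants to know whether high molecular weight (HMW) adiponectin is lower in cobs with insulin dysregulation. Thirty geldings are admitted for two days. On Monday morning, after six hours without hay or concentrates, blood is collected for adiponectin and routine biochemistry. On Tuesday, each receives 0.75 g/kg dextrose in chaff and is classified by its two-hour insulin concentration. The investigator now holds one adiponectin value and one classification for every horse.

Compare the two groups directly, using the adiponectin concentrations as measured. Plot the individual values, give each group's median and interquartile range, and apply a Mann–Whitney test, since the horses are independent and hormone concentrations are often skewed. Add an estimate of the difference with its confidence interval.

Whenever HMW adiponectin accompanies an oral glucose test, the order of events deserves a glance. Within two hours of a dextrose meal, this fraction can climb by some 20–50%, although total adiponectin barely moves. Some animals respond much more than others, so blood collected at the end of the test cannot stand in for resting blood, even if all are sampled on the same schedule.

These cobs gave their adiponectin samples on Monday, with feed withheld equally, and received no dextrose until Tuesday. The meal could not have affected blood already collected. The values are therefore resting concentrations and need no adjustment. If they are lower in the dysregulated group, the investigator can report an association between insulin dysregulation and lower resting HMW adiponectin.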